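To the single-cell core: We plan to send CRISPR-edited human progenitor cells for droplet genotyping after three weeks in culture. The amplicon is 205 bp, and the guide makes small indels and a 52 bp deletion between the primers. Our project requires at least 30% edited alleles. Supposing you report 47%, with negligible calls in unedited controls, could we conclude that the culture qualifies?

Thanks for the details. Your percentage will be counted from amplified material, where sequences that come through badly lose part of their share. Something similar affects tandem duplications, whose junctions often go unseen in short reads, probably because those regions sequence poorly.

On our platform, short amplicons can under-report deletions beyond roughly 40 bp even when the primer sites survive, so your 52 bp allele may well be undercounted. To make a failing culture pass, though, the error would have to raise the figure. Missed deletions lower it, whether they are scored as unedited or discarded.

A reported 47% would therefore clear your minimum. Send the cells as planned, and accept the culture if that is the result.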